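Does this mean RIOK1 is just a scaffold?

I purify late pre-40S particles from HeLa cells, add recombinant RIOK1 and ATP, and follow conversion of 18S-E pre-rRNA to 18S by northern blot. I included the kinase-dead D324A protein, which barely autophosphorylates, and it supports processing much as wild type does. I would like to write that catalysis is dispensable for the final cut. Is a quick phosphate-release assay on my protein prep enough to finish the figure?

The usual argument is to confirm that the mutant is inactive and let the rescue rule out catalysis. Its flaw is that an enzyme which splits one ATP and keeps the products can look inactive in both of your assays. If each particle needs only one event, that enzyme may still rescue.

D324A is a likely example, since on matured 40S subunits it appears to hold ADP and a phospho-aspartate. That assignment rests on cryo-EM density, which cannot tell you how fast the products formed. Here is how to check your own system.

1. Work out whether your activity assay could detect one reaction per RIOK1 molecule with nothing released.

2. Deplete RPS26 to enrich uncleaved particles, because those purified through D324A may be mostly mature already. Test adding RPS26 back, as ATP alone stimulates processing only partly.

3. Incubate each protein and the particles for an hour with buffer, 1 mM ATP or 1 mM AMP-PNP. Compare 18S/(18S + 18S-E) with the buffer value. To separate species a few nucleotides apart, shorten them by oligonucleotide-directed RNase H digestion and run a denaturing gel.

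4. Judge the need for hydrolysis from AMP-PNP. Stimulation suggests that binding suffices. Failure is ambiguous, since the analogue may imitate ATP poorly.

5. Most importantly, find out what the mutant holds on the particle. Run a single-turnover reaction with alpha-labelled ATP, denature it to free bound nucleotide, and separate ADP from ATP by thin-layer chromatography. Use particles without added RIOK1 as background. If you have a map, compare the fit of ATP with that of ADP plus a phosphorylated residue.

6. Re-isolate the particles and measure RIOK1 relative to a core ribosomal protein. Accumulation on mature subunits points to defective release.

For now, write that D324A supports processing and that repeated ATP turnover appears unnecessary. Both binding and a single ATP cleavage remain possible triggers.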